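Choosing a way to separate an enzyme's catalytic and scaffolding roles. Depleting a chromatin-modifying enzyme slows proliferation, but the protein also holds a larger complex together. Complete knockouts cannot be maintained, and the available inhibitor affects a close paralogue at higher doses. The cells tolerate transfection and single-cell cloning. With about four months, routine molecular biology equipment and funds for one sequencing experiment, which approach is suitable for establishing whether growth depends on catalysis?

I would use a degron with rescue, since acute depletion avoids maintaining a knockout.

1. Tag all endogenous alleles with FKBP12(F36V), allowing eight to ten weeks.
2. Add wild type, a catalytically dead mutant or empty vector, aiming for endogenous expression. Confirm complex assembly by co-immunoprecipitation.
3. Compare 100 to 500 nM dTAG with vehicle, following growth and the chromatin mark for a week in two clones.
4. Spend the sequencing on spike-in CUT&RUN for the mark and a partner subunit.

If only wild type rescues, despite the mutant complex reaching chromatin, growth needs catalysis. If both rescue while the mutant loses the mark, scaffolding suffices. Growth below empty vector suggests mutant interference.

Build inducible CRISPRi alongside, using the same rescues, in case tagging fails.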